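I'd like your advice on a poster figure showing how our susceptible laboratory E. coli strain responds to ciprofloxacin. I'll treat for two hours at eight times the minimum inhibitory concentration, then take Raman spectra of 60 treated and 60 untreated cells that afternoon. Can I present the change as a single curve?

Most people would subtract the untreated average from the treated average, and that is right here. Averages understate the response of susceptible laboratory E. coli when gentamicin or amoxicillin pushes cells in opposite directions, or when many cells stay unchanged near the minimum inhibitory concentration. Ciprofloxacin moves that strain's cells only one way, and at your eightfold dose the mean stays clear.

Remove glass and fluorescence background, normalise each spectrum over 650–1750 cm⁻¹ and average each group. Put the difference curve on your poster.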